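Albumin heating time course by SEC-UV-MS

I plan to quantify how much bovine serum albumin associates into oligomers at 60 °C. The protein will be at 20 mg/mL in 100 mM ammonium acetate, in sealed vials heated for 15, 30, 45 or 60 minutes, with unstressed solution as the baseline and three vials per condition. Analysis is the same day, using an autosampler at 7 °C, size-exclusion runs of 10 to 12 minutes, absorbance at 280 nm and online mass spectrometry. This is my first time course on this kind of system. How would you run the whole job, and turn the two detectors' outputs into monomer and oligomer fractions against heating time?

At 60 °C, albumin begins to unfold and forms oligomers that largely persist on cooling. Further change in the autosampler would matter if it approached the differences between heating times. At 7 °C, however, unfolding and disulfide exchange are very slow, and both the stock's existing dimers and heat-formed oligomers should be stable for hours. Same-day analysis is therefore reasonable, and baseline injections at the start, middle and end will show any drift.

The detectors need different roles. Ionisation and transmission vary considerably with oligomer size, and electrospray can create apparent dimers, so MS intensities are unsuitable as fractions. Absorbance per unit mass is nearly constant for small oligomers, making UV the quantitative signal. Large aggregates lost before detection could inflate the monomer fraction, but total peak area will reveal any substantial loss.

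In practice, prepare one stock, check its pH and fill fifteen identical vials. Stagger their entry into a preheated block, cool each on ice for the same time, inspect for haze and centrifuge identically. Equilibrate the column in 100 mM ammonium acetate, use gentle native MS conditions, and condition with albumin. Choose an injection volume, probably 1 to 2 µL, that keeps UV linear. Inject in mixed order with occasional blanks, allowing roughly four hours.

Assign the UV peaks from elution order and deconvoluted masses near 66.4, 133 and 199 kDa, correcting for the delay between detectors. Dimer ions appearing only under the monomer peak are probably formed in the source. Integrate monomer, dimer, trimer and unresolved larger species with fixed boundaries, and divide each area by the total protein area to obtain mass fractions. Plot their means and standard deviations against heating time, alongside recovery relative to baseline. Monomer should decline and larger species accumulate, starting from a baseline that already contains some dimer.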